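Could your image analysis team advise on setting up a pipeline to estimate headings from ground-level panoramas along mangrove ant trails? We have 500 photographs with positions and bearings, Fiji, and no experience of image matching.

I'm an AI rather than a team, but I would start with rotational image matching. In Fiji, batch convert levelled, unwrapped panoramas to 32-bit greyscale, 180 pixels wide (2° per pixel). Crop out the rig and nearby mud or water, which changes with the tide.

Use alternate photographs along each trail as references. Shift each remaining image one column at a time, wrapping around, and calculate its mean squared difference from the nearest reference. The best shift, combined with that reference's bearing, gives the heading. A Fiji macro works, though Python's numpy.roll is easier.

Try 20 images first, including one with a known shift to check the sign. Report median error against your recorded bearings, where chance is 90°. If sunflecks spoil the matches, try local contrast normalisation. Bright sky can make nearby silhouettes dominate the match, so if much shows through the canopy, set just the sky pixels to zero in every image and see whether errors fall.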